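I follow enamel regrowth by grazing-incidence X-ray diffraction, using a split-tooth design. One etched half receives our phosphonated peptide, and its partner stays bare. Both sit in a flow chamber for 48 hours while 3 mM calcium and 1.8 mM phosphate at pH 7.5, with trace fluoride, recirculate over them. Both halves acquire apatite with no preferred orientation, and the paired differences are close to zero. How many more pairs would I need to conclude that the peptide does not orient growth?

More pairs will not answer that until you change the feed. Your solution is highly supersaturated and probably precipitates by itself, loading both halves with randomly oriented crystals. Pairing removes variation between teeth, but it cannot uncover an effect that the deposit has overwhelmed. Neither flow nor trace fluoride guarantees protection.

Run the chamber with artificial saliva of recorded composition, renew it daily, and measure at about three and six days. First circulate it without specimens for a day at 37 °C, checking for sediment and rising extinction at 405 nm. If either appears, lower calcium, phosphate or pH and repeat. Add unmodified-peptide controls, which should gain little mineral, as should the bare halves.

Because the underlying enamel also diffracts, confirm any alignment in cross-sections. Then measure hardness and calculate recovery as (treated − etched)/(sound − etched). Continue longer if only the coated halves show a thin ordered layer.

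Support for these conditions is narrow, so keep a few pairs in the old feed to check whether the medium matters for your peptide.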